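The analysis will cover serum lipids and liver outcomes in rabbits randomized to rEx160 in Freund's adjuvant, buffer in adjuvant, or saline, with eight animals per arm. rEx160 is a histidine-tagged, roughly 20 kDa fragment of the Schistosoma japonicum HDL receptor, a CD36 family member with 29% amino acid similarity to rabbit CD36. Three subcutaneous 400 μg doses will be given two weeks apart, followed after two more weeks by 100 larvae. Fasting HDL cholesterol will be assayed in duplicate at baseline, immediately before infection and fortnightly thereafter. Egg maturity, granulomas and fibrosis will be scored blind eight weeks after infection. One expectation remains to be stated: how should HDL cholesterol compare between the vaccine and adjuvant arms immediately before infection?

Before infection there are no worms or eggs, so any difference must come from the injections. Freund's adjuvant causes inflammation that can lower HDL, but both arms share it, along with the buffer, handling and fasting. Any endotoxin or nickel accompanying the protein should add little beside the adjuvant two weeks after the last dose.

The fragment might itself bind HDL. However, 400 μg is about 20 nmol, against very roughly 500–1,000 nmol of circulating HDL particles. It is also released slowly from an oil depot while HDL turns over within days, so depletion should be negligible.

Antibodies might instead recognize the rabbit's own receptors. Raising HDL appreciably would require substantial blockade of hepatic SR-BI, a CD36 relative. With only 29% similarity to rabbit CD36, shared native surface epitopes on either protein are unlikely, and self-tolerance further limits such responses. Antibodies against the histidine tag have no evident target in HDL clearance.

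HDL cholesterol should therefore be about the same in the vaccine and adjuvant arms immediately before infection, with similar changes from baseline. Both may sit somewhat below the saline arm if adjuvant inflammation persists.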